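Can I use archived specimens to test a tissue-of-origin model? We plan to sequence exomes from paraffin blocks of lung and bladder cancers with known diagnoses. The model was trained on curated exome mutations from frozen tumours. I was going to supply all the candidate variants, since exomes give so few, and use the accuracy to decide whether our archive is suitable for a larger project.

Paraffin blocks usually mean formalin fixation, which produces false cytosine-to-thymine calls that your frozen training samples largely lack. Keeping every candidate keeps that damage too, so a poor score could make a usable archive look worthless.

Apply all quality filters for prediction, including those for formalin damage and germline contamination.

If accuracy collapses on the full candidate list, ask whether one class is responsible. In a whole-genome pipeline feeding an attention network, removing a single sequencing artefact restores roughly four-fifths of what full filtering restores. Fixed exomes may behave differently, so measure it. Compare your substitution and context frequencies with training, and choose the most inflated class. Score the same cases with the same model using all candidates, passing calls only, and all candidates except that class's failed calls.

If that deletion closes most of the gap, make it permanent. Otherwise test other classes and then fall back on broad filtering. If even passing calls score poorly, inspect residual damage, mutation burden and cohort differences. Base your decision about the archive on the fully filtered results.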